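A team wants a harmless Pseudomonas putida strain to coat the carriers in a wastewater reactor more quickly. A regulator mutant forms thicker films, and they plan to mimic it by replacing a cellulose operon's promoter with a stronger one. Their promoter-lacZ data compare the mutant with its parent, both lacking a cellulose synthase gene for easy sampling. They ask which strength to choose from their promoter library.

The replacement should match the mutant's transcription in cells that make cellulose. If native strength is P, the target is P × F, where F is the mutant-to-parent activity ratio with matrix genes intact.

Their data instead give G = F × K, where K measures how much losing the synthase changes the regulator's effect. Sharing the deletion does not force K to equal one. Choosing P × G therefore misses by K, and could mean doubling a promoter that the regulator barely affects. That possibility rests on one promoter in another species, so K needs measuring here.

Build the intact pair with the same single-copy reporter and grow all four strains under reactor conditions. Disperse film and liquid together, checking biomass against protein if clumps remain. Estimate F and its confidence interval from the intact pair, and calculate K = G/F separately.

If F is clearly above one, choose a promoter near P × F. If F is tightly bounded near one, this promoter does not explain the thicker film, and they should examine the regulator's other outputs first.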